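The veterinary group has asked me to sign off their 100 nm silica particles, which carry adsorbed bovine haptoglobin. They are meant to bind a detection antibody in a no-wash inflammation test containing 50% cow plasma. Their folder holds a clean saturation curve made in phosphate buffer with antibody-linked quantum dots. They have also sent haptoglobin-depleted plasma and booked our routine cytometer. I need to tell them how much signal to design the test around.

Copying out the buffer plateau could promise five to twenty times more signal than they will get. Even depleted plasma can hinder labelling, probably through a loose layer of protein over the epitopes. That estimate comes from few targets, so I need to measure haptoglobin itself.

Our cytometer will lose single particles in noise. I will start around 10¹² per mL so that each event contains a crowd, set the threshold with probe-only medium, and hold concentration and settings steady.

Next come matching probe titrations in buffer and half-strength depleted plasma, shaken for an hour at 37 °C and read unwashed. I will subtract backgrounds, fit Hill curves, and divide the plasma plateau by the buffer plateau. That fraction is what they should design around.

They will wonder whether the coating fell off, so I will wash plasma-treated particles and stain them in buffer. To check quenching, I will put stained, washed particles into plasma. If both match the buffer sample, and free haptoglobin proves negligible, I can attribute the drop to hindered binding.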